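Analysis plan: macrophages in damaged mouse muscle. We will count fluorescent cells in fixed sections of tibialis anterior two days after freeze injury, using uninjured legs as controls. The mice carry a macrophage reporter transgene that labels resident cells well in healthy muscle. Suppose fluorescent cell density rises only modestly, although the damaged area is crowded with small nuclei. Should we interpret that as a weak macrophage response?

We will not draw that conclusion from fluorescence alone. Injury changes which cells are present and what they express, so performance in healthy muscle does not establish coverage in a wound. In adult zebrafish retina shortly after a destructive lesion, an mpeg1 reporter misses macrophage-like cells despite complete leukocyte labelling in controls, for reasons that remain unknown. Whether our mouse reporter does likewise must be checked.

Sections will be co-stained for a general leukocyte marker, with CD45 taking the role that L-plastin has in fish. We will count all CD45⁺ nucleated cells irrespective of reporter signal. In about three injured and three control animals at peak response, we will divide reporter-negative CD45⁺ cells by all CD45⁺ cells.

If this fraction is small and similar, the reporter result will stand. If it rises, the extra cells could be missed macrophages or other leukocytes, so we will examine morphology, F4/80 and the neutrophil marker Ly6G. In that case we will report total leukocytes, and judge the macrophage response only from cells whose morphology or second marker supports that identity.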